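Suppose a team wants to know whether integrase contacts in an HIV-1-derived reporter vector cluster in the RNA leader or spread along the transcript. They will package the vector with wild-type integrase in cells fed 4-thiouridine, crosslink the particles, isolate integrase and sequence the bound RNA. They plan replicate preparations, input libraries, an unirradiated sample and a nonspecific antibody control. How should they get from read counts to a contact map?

Start with how a read arises. A stretch of RNA must be present, crosslink to integrase and survive purification, or else come through as background. Its count thus reflects abundance, contact, recovery and contamination.

Input accounts for abundance. For each window, calculate enrichment as its fraction of immunoprecipitated reads divided by its fraction of input reads. The unirradiated sample reveals RNA carried through without a crosslink, and the nonspecific antibody reveals material recovered regardless of integrase. Crosslinked 4-thiouridine produces T-to-C changes, which locate contacts within enriched windows.

Another step would enter this reasoning if the team mutated integrase and blamed a resulting defect on lost RNA contacts. C-terminal substitutions such as R228A remove INI1 binding too, so that inference calls for a direct INI1 test. Here the integrase is wild type and the conclusion concerns position alone, so the planned controls suffice.

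The team should keep reproducible windows that carry conversions and exceed both negative controls, plot their enrichment along the transcript, and compare the leader with the rest.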